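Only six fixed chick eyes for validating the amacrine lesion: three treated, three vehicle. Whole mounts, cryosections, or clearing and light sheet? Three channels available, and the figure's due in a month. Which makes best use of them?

Cryosections will make the best use of them. Each eye gives you dozens of slides, so you can survive a failed antibody and run several panels to show that the amacrines are gone and check every other layer. Chick retina is thick enough to make whole mount penetration uneven, and clearing a pigmented eye could take the whole month to optimize.

The exception is a sparse target population or a patchy lesion, where a whole mount gives better counts and shows the extent. In that case, halve each eyecup, section one half and keep the other in PBS with azide at 4°C. Flat pieces need about three to five days in primary with 0.5% Triton.

For sections, remove the anterior segment and vitreous, sink the cups in 30% sucrose, and embed in OCT, using the pecten to keep orientation consistent. Cut at 12 to 14 µm across a series of ten slides. Putting a treated and a vehicle sample in the same block gives them identical staining conditions.

Use your three channels for DAPI, a marker of the targeted cells, and a population that should be spared. AP2α is a good broad amacrine marker in chick, ChAT labels the cholinergic cells, and Brn3a lets you check ganglion cells. The usual AP2α and Brn3a antibodies are both mouse, so put them on adjacent slides. If you used an immunotoxin, include horizontal cells, at the outer edge of the inner nuclear layer, since selective antibody staining doesn't guarantee selective killing. Your conjugate may spare them, but check with calretinin or Prox1, establishing the pattern in controls. Titrate on spare vehicle sections first, and try citrate retrieval if the eyes have sat in fixative.

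Count blind in five or six spaced sections per eye, at matched central and peripheral positions, since density varies considerably with eccentricity. Report cells per millimeter for each class, plus inner plexiform and total retinal thickness, plotting each eye as one point. Confirm unexpected losses with a second marker, since reduced expression can mimic death. Three per group can convincingly show a large loss, but won't exclude subtle collateral damage.

Allow a week for cutting and antibody tests, one for staining and imaging, and one for counting, which leaves a week for repeats.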